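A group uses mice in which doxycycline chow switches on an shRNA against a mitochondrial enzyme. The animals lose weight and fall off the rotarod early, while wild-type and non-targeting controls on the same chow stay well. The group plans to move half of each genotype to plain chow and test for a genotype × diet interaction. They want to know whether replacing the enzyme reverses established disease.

**1. Would a significant interaction answer their question?**

No. Plain chow releases the knockdown but also removes an inhibitor of mitochondrial translation. Deficient mice may suffer from a dose that healthy controls tolerate, so drug relief and true rescue predict the same interaction.

**2. What should they compare?**

They should keep doxycycline unchanged and randomize impaired mice, balanced for performance, to empty AAV or AAV carrying an shRNA-resistant cDNA. The dose should be piloted to give near-normal expression without overloading the heart. Withdrawal, uninduced, drug-only and healthy vector-treated groups provide context. They should follow weight and rotarod for about twelve weeks, measuring tissue protein at baseline, early and at the end.

**3. How should they read the outcome?**

Improvement with vector supports rescue by the enzyme. Improvement only after withdrawal, especially before protein returns, implicates doxycycline, although poor delivery, overexpression and neuron loss need excluding. Evidence for this sensitivity is thin and varies between labs, so they should check by giving doxycycline to mice made deficient another way.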